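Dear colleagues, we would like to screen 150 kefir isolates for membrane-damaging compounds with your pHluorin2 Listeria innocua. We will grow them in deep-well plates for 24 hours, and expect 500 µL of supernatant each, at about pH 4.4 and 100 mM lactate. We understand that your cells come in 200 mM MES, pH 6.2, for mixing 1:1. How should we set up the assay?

Thank you for the details. Your samples will reach the sensor unpurified, and an assay is exposed to everything in a sample, including things that stop it responding properly. In seawater analysis, for example, a dye can miss positively charged surfactants altogether when negatively charged ones share the extract, probably because the two pair up.

For you, the unwanted company is acid and lactate. The evidence is limited and the mechanism unknown, but with this sensor the result can be a false hit as well as a miss. You might therefore throw away your best isolate on the strength of a normal reading.

Please don't rely on the MES. Even at 200 mM, supernatant like yours can weaken the fluorescence and remove both excitation peaks, so that the 400/480 ratio no longer reflects membrane integrity. Add NaOH first, aiming for pH 6.2, although 5.5–6.5 will do for the first pass. Incubate with cells for 30 minutes, then record 520 nm emission with excitation at 400, 440 and 480 nm. In every well, the 440 value must fall below the average of the other two before you use the ratio. Retest failures after checking their pH, and confirm hits with fresh supernatant at precisely 6.2.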